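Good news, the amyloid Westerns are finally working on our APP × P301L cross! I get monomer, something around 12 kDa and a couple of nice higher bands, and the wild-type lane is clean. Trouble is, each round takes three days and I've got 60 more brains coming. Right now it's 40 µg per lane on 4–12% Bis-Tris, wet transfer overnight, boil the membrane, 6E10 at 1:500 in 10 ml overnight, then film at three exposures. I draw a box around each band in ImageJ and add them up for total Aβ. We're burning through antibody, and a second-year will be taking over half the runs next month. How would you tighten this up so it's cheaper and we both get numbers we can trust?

I'd move total Aβ to an Aβ40/42 ELISA or MSD assay, because your summed bands probably include other proteins. 6E10 also recognizes human APP and its fragments, so the 12 kDa band is likely C99, and the higher ones may be APP products too. One near 55 kDa could instead be cross-reaction with human tau, though that isn't established. The clean wild-type lane can't exclude either, since it lacks both transgenes. Sixty brains in duplicate fit on two plates per analyte and fraction, after a dilution pilot.

Before switching, probe one blot with an APP C-terminal antibody to identify C99 and full-length APP, and with 22C11 for N-terminal products. Run an age-matched P301L-only littermate on a 6E10 blot too. Any band it shares can't be counted as human Aβ, so drop that band rather than subtracting the control signal, since tau levels may differ. If you saved the images, you can requantify monomer alone from unsaturated exposures.

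For the blots you still need, try 6E10 at 1:2,000 in 3 to 5 ml in a sealed pouch, which uses about a tenth as much antibody. Transfer to 0.2 µm nitrocellulose for about an hour, checking against your overnight result, and keep the boiling step. That gets you to two days. Replace film with a digital imager if you can, confirm linearity with a dilution series, and normalize each band separately to total protein.

Make single-use aliquots of one pooled lysate now for every gel and plate. Have the student and yourself run the same six samples blind, aiming to agree within about 15 to 20%, then split experimental groups evenly between you.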